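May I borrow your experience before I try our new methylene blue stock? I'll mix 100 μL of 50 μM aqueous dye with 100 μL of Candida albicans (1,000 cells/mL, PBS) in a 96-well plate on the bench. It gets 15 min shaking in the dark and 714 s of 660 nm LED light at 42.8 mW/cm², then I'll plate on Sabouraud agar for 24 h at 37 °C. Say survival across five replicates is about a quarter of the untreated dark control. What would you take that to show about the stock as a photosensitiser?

Your colony count reports how many cells, or clumps, can still grow, so the question is what could remove three quarters of them if the stock had no photosensitising activity.

I would first consider the lamp. You are delivering about 31 J/cm², but unstained Candida and PBS absorb very little at 660 nm. A few degrees of warming from the array is plausible, whereas killing that much yeast in twelve minutes would take temperatures approaching 50 °C. Light alone should therefore leave counts close to your control.

The dye could also be toxic without light. After mixing, though, it is only 25 μM, and contact lasts about 27 minutes before it is diluted into the agar. Candida generally tolerates such exposure well, so a 75% loss from dark toxicity is unlikely unless the stock is badly misprepared or contaminated. With an inactive stock, I would expect roughly 100 colonies from a whole well in both groups, and a fall to about 25 is readily distinguishable from that.

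I would take your result as good practical evidence that the stock works as a photosensitiser, giving about 75% killing, or 0.6 log, at 25 μM under this illumination. Strictly, your comparison measures dye and light together, so dye-only and light-only wells would confirm the attribution, and I would expect both to resemble the untreated control. The result shows modest activity against suspended cells, without establishing potency relative to your previous stock.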